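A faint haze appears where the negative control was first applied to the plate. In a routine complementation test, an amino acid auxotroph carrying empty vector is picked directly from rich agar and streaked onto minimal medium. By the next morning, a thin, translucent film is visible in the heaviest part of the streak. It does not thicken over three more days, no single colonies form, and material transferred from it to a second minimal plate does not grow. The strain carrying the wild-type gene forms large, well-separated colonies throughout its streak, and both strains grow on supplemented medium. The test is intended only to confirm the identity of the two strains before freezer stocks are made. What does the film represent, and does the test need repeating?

The film is the inoculum plus a little residual growth on carried-over nutrients, and the test does not need repeating. Cells picked from rich agar bring internal reserves and traces of medium, enough for a few divisions before the amino acid runs out. This shows only where the cells were laid down most thickly.

The observations all fit that explanation. A leaky mutant would keep thickening slowly, while revertants or contaminants able to use the medium would form colonies and grow after transfer. Growth on supplemented medium shows that the negative control is viable, and the complemented strain's large colonies show that the minimal plates work.

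Record the empty-vector strain as negative with slight carryover, and make the stocks. Grow each from a single colony with the plasmid's antibiotic, taking the negative control from the supplemented or rich plate, and freeze at −80°C in 15 to 25% glycerol. For a cleaner negative in future, suspend a little of the colony in saline and streak from that.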